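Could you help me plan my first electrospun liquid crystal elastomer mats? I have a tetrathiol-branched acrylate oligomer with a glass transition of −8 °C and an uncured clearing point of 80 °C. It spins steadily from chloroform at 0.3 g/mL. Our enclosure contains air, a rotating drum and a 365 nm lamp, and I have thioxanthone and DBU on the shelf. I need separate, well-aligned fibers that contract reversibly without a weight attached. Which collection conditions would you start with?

Build the process around rapid gelation, starting with an infrared lamp that holds the drum surface near 50 °C. A cool drum may seem safer for such soft fibers, but they keep merging and relaxing until they crosslink. Moderate warmth appears to speed curing more than it speeds that damage.

Hold the enclosure near 26 °C, run the drum surface at about 8 m/s, and deliver 0.4 W/cm² of UV. For each gram of oligomer, add 80–160 mg of thioxanthone and 120–200 mg of DBU.

Make an unheated mat the same day, since the case for warming is qualitative and its mechanism is inferred. Wash both in dichloromethane before imaging. Look for separate fibers by electron microscopy and strong birefringence by polarized microscopy, and require both. Follow with X-ray scattering and unloaded heating cycles.

If the mats align but hardly move, the network may be too dense. Adjust precursor length to explore theoretical crosslink densities around 1 mmol/g, bearing in mind that very loose networks lose their alignment.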